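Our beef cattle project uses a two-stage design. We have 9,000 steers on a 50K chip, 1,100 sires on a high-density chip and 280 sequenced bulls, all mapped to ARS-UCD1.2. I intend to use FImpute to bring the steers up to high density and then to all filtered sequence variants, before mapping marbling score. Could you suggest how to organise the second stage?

Tabulate high-density markers and sequence variants per non-overlapping megabase before you write any second-stage files. Mark bins well below their chromosome's median for markers, particularly if they are well above it for variants. No threshold is established, and an odd bin will not necessarily fail.

Sending everything through unexamined is risky because the intermediate chip cannot resolve haplotypes where it too has gaps. One short, variant-rich gap can stop FImpute for that entire chromosome.

If a chromosome stops, cut its worst marked block from the bulls' genotypes, the steers' genotypes and the map, reindex, and resubmit before requesting more memory. List that interval as untested. Other marked blocks can stay, with a warning attached.

Then hold out sequenced bulls of the steers' breed in five folds, reduce them to 50K and pass them through both stages. Plot the true-versus-imputed correlation by bin, and doubt marbling signals wherever it falls under about 0.7.

Eagle with Minimac3 is a slower fallback. It still needs an R² filter, starting at 0.4 and tuned against your held-out bulls.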